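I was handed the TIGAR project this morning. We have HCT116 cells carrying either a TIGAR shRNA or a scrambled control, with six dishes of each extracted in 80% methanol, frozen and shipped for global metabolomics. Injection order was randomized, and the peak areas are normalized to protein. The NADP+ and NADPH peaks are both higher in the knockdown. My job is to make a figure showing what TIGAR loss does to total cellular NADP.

I could plot this today, but I can't yet trust its sign. These cofactors can decay and interconvert during ordinary extraction and storage. If the knockdown alters the extract's chemistry, perhaps by depleting glutathione, losses and ion suppression may differ between groups. All six dishes would share that bias, and randomization wouldn't touch it. I see no validation for either cofactor, and calibrating the leftovers won't restore what has gone. The figure needs new cells.

First I'll search the panel for nicotinamide riboside, pentose phosphate intermediates and products of NADP-dependent reactions. A conflict would warn me, although agreement wouldn't settle it.

I'll seed five wells per group, plus protein wells and spares for spiking. The harvest matters most. I'll aspirate the medium and instantly add cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid. After about three minutes on ice, I'll add roughly 9 µL of 15% ammonium bicarbonate per 100 µL, because the acid that stops enzymes also destroys NADPH if left. Then I'll spin cold and run targeted LC-MS that day, with a fresh curve for each form and, if we have them, isotope-labeled standards added at extraction.

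For spare wells from both lines, I'll spike the solvent with NADP+ or NADPH separately. Recovery is (spiked result − unspiked result) / amount added, and I'll watch for either spike turning into the other form. Any recovery gap between lines must be much smaller than the effect I claim.

The figure will show each well's (moles NADP+ + moles NADPH) / protein, both individual forms, and the fold change with its confidence interval. If the validated assay contradicts the panel, I'll use it and disclose the conflict.

In that event I'll also label overnight with [1,2-13C]glucose. Lactate M+1/M+2, corrected for natural abundance, approximates oxidative pentose phosphate flux relative to glycolysis, which informs on NADPH production without measuring the pool. Ideally I'll also see whether TIGAR overexpression reverses the effect.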